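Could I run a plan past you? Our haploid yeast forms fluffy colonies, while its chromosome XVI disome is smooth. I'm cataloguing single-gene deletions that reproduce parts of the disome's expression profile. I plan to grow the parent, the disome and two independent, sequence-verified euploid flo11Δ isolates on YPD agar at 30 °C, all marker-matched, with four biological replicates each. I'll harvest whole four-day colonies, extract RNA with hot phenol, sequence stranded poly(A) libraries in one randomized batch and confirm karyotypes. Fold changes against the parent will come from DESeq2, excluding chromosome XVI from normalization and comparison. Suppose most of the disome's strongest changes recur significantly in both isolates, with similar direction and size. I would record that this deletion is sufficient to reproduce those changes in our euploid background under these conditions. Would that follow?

A cell lacking Flo11 spends four days in a different environment from a cell in a fluffy colony. Without this adhesin, it will probably grow in a compact, smooth mound, with altered access to oxygen, glucose and water. Disomic cells may experience much the same surroundings, so many shared expression changes could follow from colony architecture, including different proportions of growing and starving cells.

That would matter if you were claiming that Flo11 regulates those genes directly, or that the extra chromosome acts through FLO11. Your statement says only that making the deletion produces those changes in this background under these conditions. An effect that passes through colony shape is still an effect of the deletion. Likewise, whole-colony sampling averages over cell types, but that average is the very profile you set out to reproduce.

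The disome could lose its extra chromosome during growth, but karyotype confirmation addresses this, and modest loss would mostly weaken its signature. Dosage could distort normalization, but chromosome XVI is excluded. A stray mutation or marker effect is unlikely to explain agreement between two independent, verified, marker-matched isolates. Cells can respond to being scraped from agar, yet hot phenol stops that quickly, and ordinary prompt harvesting is unlikely to create the strongest differences.

Using the same parent in both comparisons introduces some shared error, which could inflate a correlation among weak fold changes. It is a poor explanation for large, significant changes of similar direction and size. FLO11 itself might match trivially because it has been deleted, but one transcript cannot account for most of the leading changes.

Yes, the conclusion would follow, and I would go ahead as planned. I am confident that the risk of misleading anyone is low, because your wording is limited to the changes that recur and to the background and conditions tested. Given that result, you can record the deletion as sufficient to reproduce that part of the disome's expression profile.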